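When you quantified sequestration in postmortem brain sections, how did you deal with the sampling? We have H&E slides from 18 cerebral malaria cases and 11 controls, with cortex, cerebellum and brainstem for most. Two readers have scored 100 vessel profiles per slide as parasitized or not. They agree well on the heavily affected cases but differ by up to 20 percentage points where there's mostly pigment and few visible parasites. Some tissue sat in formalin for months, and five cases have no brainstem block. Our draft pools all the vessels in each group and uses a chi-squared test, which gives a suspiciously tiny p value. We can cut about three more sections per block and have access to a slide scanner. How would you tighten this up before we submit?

The main fix is to make the patient the unit of analysis. Vessels from one brain aren't independent, so pooling treats 29 people as thousands of observations, which explains the tiny p value. Calculate the percentage parasitized per patient and region, plot those values, and compare groups with a Mann-Whitney test, giving an effect size and confidence interval. I'd use cortex as the primary comparison, assuming it's the most complete.

For regional comparisons, use a binomial mixed model with group and region as fixed effects and random effects for patient and slide. That retains the five cases without brainstem. Check that the conclusion holds in complete cases, and avoid averaging different sets of regions for different patients.

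Your readers probably disagree about whether pigment alone counts. It can persist after parasites clear, so score each vessel separately for intact parasitized erythrocytes and for pigment, and report pigment-only vessels as their own category. Agree on a small reference image set, rescore blind, and report the intraclass correlation and a Bland-Altman plot before resolving disagreements. Include time from treatment to death where available, since it strongly affects what remains.

Long fixation adds another problem, because formalin pigment resembles hemozoin. Both are birefringent and both are removed by alcoholic picric acid, so neither test separates them cleanly. Look for deposits outside vessels and in long-fixed controls, and check whether disagreement tracks fixation time.

I'd use one spare section for Giemsa after pigment removal, to reveal parasite bodies, and one for parasite immunohistochemistry with a red chromogen, keeping the third in reserve. Pilot the antibody on long-fixed tissue, and remember that HRP2 can also outlast parasites. If staining fails, rescored H&E with Giemsa is still defensible.

Finally, scan the slides and sample fields on a grid with a random start, using fixed rules for vessel size and gray versus white matter. One hundred profiles is reasonable, but mark them so both readers score the same vessels.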